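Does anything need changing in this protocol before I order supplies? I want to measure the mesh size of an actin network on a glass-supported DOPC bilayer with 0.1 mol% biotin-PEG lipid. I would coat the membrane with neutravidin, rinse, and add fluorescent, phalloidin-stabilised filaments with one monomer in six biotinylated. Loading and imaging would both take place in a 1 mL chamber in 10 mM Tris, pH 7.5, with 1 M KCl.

Your protocol is fine as written. A molar salt buffer causes trouble when the membrane is coated with avidin. On those bilayers at pH 7.5, biotinylated actin barely attaches in ten minutes at 1 M KCl, although it forms a dense layer at 50 mM. Your coating is neutravidin, which captures the filaments at either concentration. Given enough actin, it saturates in roughly ten minutes, so you have no reason to lower the salt.

Dilute a 2 µM actin stock between 4-fold and 40-fold in your buffer. That matters for a mesh measurement, because concentrated additions can drop tangles onto the membrane. Add about 200 µL with a cut pipette tip, wait about ten minutes, and repeat until the network stops getting denser. Expect to make two to five additions. Then wash with 5–10 mL of the same buffer and image by total internal reflection fluorescence, which shows the flat, attached filaments as lines.

Order the neutravidin and run the experiment at 1 M KCl.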